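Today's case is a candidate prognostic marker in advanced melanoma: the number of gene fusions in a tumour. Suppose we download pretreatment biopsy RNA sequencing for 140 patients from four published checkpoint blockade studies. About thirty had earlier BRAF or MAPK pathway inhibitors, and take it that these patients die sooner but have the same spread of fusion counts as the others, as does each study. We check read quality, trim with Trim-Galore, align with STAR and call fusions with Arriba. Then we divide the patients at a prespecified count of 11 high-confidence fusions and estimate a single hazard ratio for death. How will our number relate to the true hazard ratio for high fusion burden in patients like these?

My first thought is that pooling could blame fusions for deaths that really reflect earlier kinase inhibitor treatment or the study a patient came from. For that to happen, the poorer-prognosis patients would have to be concentrated on one side of the cutoff. Here the fusion counts have the same spread regardless of prior treatment or study, so the high and low groups contain the same mix, and that confounding is absent. The threshold is also prespecified, so I have no inflation from searching for a good split.

I do wonder about a subtler effect. Leaving a prognostic factor out of a Cox model pulls the hazard ratio towards one compared with the ratio among otherwise similar patients, even without confounding, because the frailest patients are lost faster from the higher-risk group. How much would that matter? If about a fifth of patients have double the hazard from their treatment history, I roughly estimate that a true ratio of 2 would appear as 1.9. It would take much more extreme survival differences to change the interpretation. By comparison, with perhaps 80 deaths and reasonably balanced groups, the 95% interval would extend by a factor of roughly 1.6 in each direction.

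So I expect our number to be a fair estimate of the true hazard ratio, perhaps very slightly closer to one, with sampling error much larger than any bias from pooling. I would stratify by study and adjust for prior inhibitors, but I would expect the estimate to move little.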